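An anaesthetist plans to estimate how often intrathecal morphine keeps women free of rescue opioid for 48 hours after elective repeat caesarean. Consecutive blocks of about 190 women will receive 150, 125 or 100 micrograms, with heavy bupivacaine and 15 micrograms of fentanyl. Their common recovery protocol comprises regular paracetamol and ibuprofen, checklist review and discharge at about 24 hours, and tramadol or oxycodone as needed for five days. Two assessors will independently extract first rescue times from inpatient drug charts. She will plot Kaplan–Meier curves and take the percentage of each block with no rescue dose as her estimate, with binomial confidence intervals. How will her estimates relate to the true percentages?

Let's follow one woman and her morphine. For the first few hours, bupivacaine and fentanyl cover her pain while the morphine, being hydrophilic, lingers in the cerebrospinal fluid and enters the dorsal horn. It then provides relief for roughly 12 to 24 hours, sometimes longer. At about 24 hours she is comfortable enough to pass the checklist and goes home. Just as the morphine is fading, she starts climbing stairs and lifting her baby. If she takes oxycodone at hour 30, she has needed rescue within 48 hours, but her inpatient chart stays blank and we count her as a success.

How much could that matter? For the error to be negligible, almost nobody who managed without opioid on day one could start it on day two. Regular paracetamol and ibuprofen will carry some women through, but we are missing half the window, when spinal analgesia is weakest and tablets are available. Purely as an illustration, if 70% leave without rescue and a third of them take a dose the next day, we report 70% when the truth is about 47%.

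Two assessors will simply agree on the same incomplete record, and the binomial intervals will surround the wrong quantity. Kaplan–Meier curves cannot recover the missing day either. If we censor at discharge, almost nobody remains at risk at 48 hours, and if we don't, we draw a falsely flat tail. Nor need the error cancel between doses, since a higher dose may merely delay first rescue until after discharge.

We should therefore expect her estimates to be too high in all three blocks, probably substantially. They really describe freedom from rescue until discharge at about 24 hours. She can report that endpoint, or obtain the 48-hour figure by adding a timed home medication diary and a call shortly after 48 hours.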